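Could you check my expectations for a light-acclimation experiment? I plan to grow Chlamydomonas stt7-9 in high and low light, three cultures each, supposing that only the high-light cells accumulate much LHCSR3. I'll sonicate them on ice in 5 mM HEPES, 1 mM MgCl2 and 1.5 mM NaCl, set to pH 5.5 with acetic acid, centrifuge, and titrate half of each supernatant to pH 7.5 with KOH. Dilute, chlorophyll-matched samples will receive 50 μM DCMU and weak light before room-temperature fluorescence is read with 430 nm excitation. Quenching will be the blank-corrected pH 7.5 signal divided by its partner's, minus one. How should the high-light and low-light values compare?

The signal begins with chlorophyll in thylakoid antennae, accompanied by abundant LHCSR3 only in the high-light cells. Sonication breaks the membranes into fragments, but LHCSR3 is an integral membrane protein and travels with them. Its acid-sensing residues are protonated by the pH 5.5 medium, with acetic acid also equilibrating any sealed vesicles, so no light-driven gradient is needed.

Centrifugation leaves unbroken cells and larger fragments behind, and some antennae in the supernatant may be disconnected. That can reduce the amount of quenching, but erasing the contrast would require nearly all functional LHCSR3 to be lost or uncoupled, which is unlikely in a cold, detergent-free preparation. The split comes after the spin, so both halves contain the same material.

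Acid could also lower fluorescence by changing absorption, particularly by converting chlorophyll to pheophytin, which absorbs less at 430 nm. However, protein-bound chlorophyll loses magnesium slowly at pH 5.5 in the cold, and KOH does not reverse the loss, so anything converted before the split affects both halves equally. A false quenching value of 0.5 would require the acidic half to absorb a third less light, whereas a rough expectation is a few percent, similar for both growth conditions.

Titration to pH 7.5 then deprotonates LHCSR3 and releases its quenching. Chlorophyll matching accounts for dilution, DCMU with weak light closes the reaction centres in both halves, and the stt7-9 background makes state transitions negligible. The final ratio therefore mainly reports reversible, pH-dependent dissipation.

The high-light samples should give a clearly positive value, well above the low-light samples, which should lie near zero or show a small residual from other antenna quenching. The magnitude need not match that of intact cells, but the ordering should follow LHCSR3 accumulation as expected.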